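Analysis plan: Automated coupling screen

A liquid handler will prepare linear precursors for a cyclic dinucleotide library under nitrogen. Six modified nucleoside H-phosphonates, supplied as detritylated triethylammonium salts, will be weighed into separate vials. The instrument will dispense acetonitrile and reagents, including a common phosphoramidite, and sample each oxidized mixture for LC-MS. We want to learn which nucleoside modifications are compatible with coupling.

Direct dosing with activator could rank these salts by how well they dissolve. Additional pyridinium trifluoroacetate or ethylthiotetrazole would leave that problem in place. Every acid-tolerant substrate will therefore receive acid and pyridine before loading, despite carrying no trityl group.

Per mmol, we will stir the salt for 10 minutes with 12 mL of dichloromethane, 10 mmol of water and 12 mL of 6% dichloroacetic acid in dichloromethane, then add 18 mmol of pyridine. Evaporation and three dry acetonitrile co-evaporations will follow. Residues will remain unwashed and unpurified to retain pyridinium dichloroacetate, the likely activator.

The instrument will add dry acetonitrile to 0.4 M and pause for inspection. Clear solutions will receive 1.3 equivalents of amidite, diluting them to 0.1 M, with no activator. Ten minutes later, they will receive 3 equivalents of tert-butyl hydroperoxide for a 30-minute oxidation.

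Vials containing solid will be scored as undissolved, with no verdict on reactivity. Because the treatment's generality is unestablished, small untreated controls with ordinary activator will run alongside.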